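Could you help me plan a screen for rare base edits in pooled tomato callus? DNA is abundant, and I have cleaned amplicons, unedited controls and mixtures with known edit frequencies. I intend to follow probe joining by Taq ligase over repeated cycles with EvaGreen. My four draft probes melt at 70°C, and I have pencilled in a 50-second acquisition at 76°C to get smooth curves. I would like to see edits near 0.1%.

Your generous acquisition could hide the very edits you want. Think of it as another ligation step, in which probes probably still touch down on unedited DNA and get joined. The curves can look excellent while as little as ten surplus seconds roughly triples the lowest frequency you can detect.

Find your instrument's minimum reliable acquisition first. Try 15, 20 and 30 seconds where the software permits, with ligation fixed at about 6 seconds at 54°C.

Before ordering, trim the outer end of one probe per strand until it melts at 65–67°C. Check that the full product melts at least 10°C above the probes, and set up the reactions cold.

Give every timing its own mixtures and about 25 unedited controls. Plot the mixtures' Ct against log10(frequency). Subtract three standard deviations from the controls' mean Ct and read the corresponding frequency off the fitted line. That is your detection limit, and subtracting ten gives your quantification limit.

This advice has had little testing across loci, so let those limits tell you whether 0.1% is reachable.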